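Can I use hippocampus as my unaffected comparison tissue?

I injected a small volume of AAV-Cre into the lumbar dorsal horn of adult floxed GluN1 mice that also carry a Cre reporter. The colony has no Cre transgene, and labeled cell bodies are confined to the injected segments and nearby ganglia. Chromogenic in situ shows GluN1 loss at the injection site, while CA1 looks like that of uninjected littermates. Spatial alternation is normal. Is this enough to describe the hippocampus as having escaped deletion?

Yes, go ahead. The time to distrust a normal-looking GluN1 stain is when Cre is, or once was, active in the region. Deletion can then be scattered among cells, with darkly stained neurons probably hiding neighbors that have no receptors, and behavior can hold up as well. In that case you would patch individual neurons and count how many lack NMDA currents.

Your mice first encountered Cre as adults, through a local spinal injection. There is no transgene that could have switched on in the forebrain during development, and the reporter places recombination far from the hippocampus. Nothing in this experiment would produce a mixture of deleted and intact CA1 cells, so you do not need a recording series to look for one.

Process injected and control tissue together as usual, and show reporter images from both spinal cord and hippocampus. You could write, "No Cre reporter labeling was detected in hippocampus, and its GluN1 mRNA signal was comparable to controls." Give the alternation result separately as normal task performance.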